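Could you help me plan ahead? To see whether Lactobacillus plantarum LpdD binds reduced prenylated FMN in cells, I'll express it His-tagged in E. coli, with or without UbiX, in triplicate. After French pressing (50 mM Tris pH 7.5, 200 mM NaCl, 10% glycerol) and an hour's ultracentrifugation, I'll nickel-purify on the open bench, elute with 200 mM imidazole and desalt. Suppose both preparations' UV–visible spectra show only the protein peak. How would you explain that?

UbiX makes prenylated FMN in its reduced form, prFMNH₂, which absorbs only weakly in the visible range and reacts readily with oxygen. Oxidation changes the ring's shape and charge, so a protein that holds the reduced form noncovalently may not retain the products. Your spectrum reports only what is still attached after desalting.

Could the cofactor have been lost on the way? Very plausibly. Reduced flavins typically oxidise in air within seconds to minutes, whereas your preparation takes hours in aerated buffer without a reductant. Unless LpdD shields the cofactor very well or also binds its oxidation products, the nickel washes and desalting will remove it. The preparation without UbiX cannot reveal this, because protein that has lost its ligand looks just like protein that never had one. Triplicates would simply repeat the loss.

Two protein-only spectra would therefore mean that no detectable chromophore survived purification. They would leave binding in the cell unresolved.

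I would lyse and purify anaerobically with degassed buffers, record spectra in a sealed cuvette, and then admit air and watch for visible bands appearing as any bound cofactor oxidises. Confirm its identity by LC–MS, and check that your UbiX cells actually make prFMN. In parallel, mix purified LpdD anaerobically with UbiX-generated prFMNH₂, separate it from UbiX, and desalt portions with and without air exposure. Retention only without air would show that your bench purification can hide binding.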